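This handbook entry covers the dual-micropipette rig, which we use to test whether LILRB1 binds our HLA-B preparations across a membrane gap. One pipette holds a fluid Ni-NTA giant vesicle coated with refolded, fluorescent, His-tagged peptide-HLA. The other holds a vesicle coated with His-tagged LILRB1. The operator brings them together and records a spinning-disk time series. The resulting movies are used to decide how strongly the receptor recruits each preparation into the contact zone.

Most people first press an HLA vesicle against a bare one and call that the blank. However, class I protein made this way can bind itself across two coated membranes, which a bare partner cannot reveal.

1. Pair two HLA vesicles at the working density, tension and contact time. This is the essential control, because it measures accumulation without receptor.
2. Repeat with LILRB1 on both sides to check the other protein. Use CD58 against CD58 as a negative control and CD2 against CD58 as a positive control for the rig.
3. Subtract background and divide mean contact fluorescence by the summed means of the two free membranes. Overlap alone yields 1, so a lipid dye should stay there.
4. Color the populations differently, because picking up two HLA vesicles by accident can mimic recognition.
5. Report HLA–HLA and HLA–LILRB1 values separately across at least three preparations, so that readers can see the baseline.

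Evidence for self-binding comes from a single laboratory and its cause is unsettled, so measure it for each batch.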